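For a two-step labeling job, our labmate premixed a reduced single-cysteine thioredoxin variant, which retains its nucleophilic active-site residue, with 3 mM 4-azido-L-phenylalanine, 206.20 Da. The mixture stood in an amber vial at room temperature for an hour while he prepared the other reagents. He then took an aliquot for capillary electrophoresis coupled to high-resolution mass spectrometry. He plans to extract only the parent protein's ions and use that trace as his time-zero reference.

Signals from such a premix can come from protein that has already reacted. An activated thiol can attack millimolar aryl azide during an hour's wait, needing neither copper nor alkyne. Extracting only parent ions would conceal this. He should also extract the sulfenamide, at 206.20 − 28.01 = +178.19 Da after nitrogen release, and the sulfur-loss form at −32.06 Da. Whether this particular pair reacts appreciably is unestablished, so he should check that any such signals disappear with the thiol blocked. His time-zero reference should be protein given vehicle alone.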